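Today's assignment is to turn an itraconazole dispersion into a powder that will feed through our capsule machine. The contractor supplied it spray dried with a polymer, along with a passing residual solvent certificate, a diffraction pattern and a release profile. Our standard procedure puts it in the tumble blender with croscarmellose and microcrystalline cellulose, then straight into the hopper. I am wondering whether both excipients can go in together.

I would care about their order if dissolved drug were going to dry onto the microcrystalline cellulose. That can hasten or delay release, inconsistently across labs, and I would have to test both orders against a dry blend. My dispersion arrives dry, though, and nothing in our procedure wets it again. I can therefore add both excipients together as usual. I will blend, check flow and content uniformity, and run the normal dissolution test on the filled capsules against the contractor's profile, using the same conditions.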